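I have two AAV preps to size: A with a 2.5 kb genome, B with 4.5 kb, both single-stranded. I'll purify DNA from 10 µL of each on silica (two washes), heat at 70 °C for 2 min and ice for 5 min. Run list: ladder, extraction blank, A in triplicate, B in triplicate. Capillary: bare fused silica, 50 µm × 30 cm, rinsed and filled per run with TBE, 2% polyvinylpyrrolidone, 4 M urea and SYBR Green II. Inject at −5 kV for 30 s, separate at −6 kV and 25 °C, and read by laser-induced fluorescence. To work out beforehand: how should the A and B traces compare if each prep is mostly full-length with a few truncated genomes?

Each prep should give one dominant peak, with A arriving earlier than B. Truncated genomes should appear as small peaks or a low smear ahead of each main peak, and the blank should be essentially flat.

DNA moves towards the anode, while the polyvinylpyrrolidone suppresses electroosmotic flow and sieves by length, slowing 4.5 kb strands more than 2.5 kb strands. Heating, chilling and urea limit base pairing, so migration mainly reflects size.

Since B follows A, could leftover A pass for a 2.5 kb truncation in B? An appreciable amount would have to survive between runs, but the capillary is rinsed and refilled each time, and negatively charged silica holds little DNA in TBE. The blank after the ladder would also reveal general carryover, and residual A would fade across B's triplicates. The run order can stand.

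I'll read reproducible early peaks as shorter DNA in that prep, and compare the main peak's share of total migration-time-corrected area, since absolute heights depend on concentration and injection efficiency.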